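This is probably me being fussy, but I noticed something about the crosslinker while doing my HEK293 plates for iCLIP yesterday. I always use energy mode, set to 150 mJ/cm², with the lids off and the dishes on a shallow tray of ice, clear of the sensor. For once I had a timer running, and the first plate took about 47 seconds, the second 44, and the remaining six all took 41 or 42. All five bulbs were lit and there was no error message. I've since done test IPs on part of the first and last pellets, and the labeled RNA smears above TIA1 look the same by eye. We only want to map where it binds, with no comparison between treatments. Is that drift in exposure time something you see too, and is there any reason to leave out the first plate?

That drift is normal, and there's no reason to leave out the first plate. Low-pressure mercury bulbs get brighter as they warm up over the first few minutes. In energy mode, the sensor adds up the UV it receives and stops at the set dose, so cooler bulbs simply run for longer. Going from 47 seconds to a steady 41 or 42 is the machine compensating as it should, and all eight plates should have received essentially the same 150 mJ/cm².

Your matching TIA1 smears agree with that. Even an uncorrected difference of this size, about 13%, would mainly change the yield slightly, with little effect on where the binding sites map. Go ahead with all eight, keeping your planned replicates separate so you can check that the sites reproduce.

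Next time, you can run an empty cycle or two while you wash the cells to warm the bulbs. It's also handy to record 41 to 42 seconds as your usual warm exposure time, since a steady increase over the months is a cue to clean the sensor and check for aging bulbs.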